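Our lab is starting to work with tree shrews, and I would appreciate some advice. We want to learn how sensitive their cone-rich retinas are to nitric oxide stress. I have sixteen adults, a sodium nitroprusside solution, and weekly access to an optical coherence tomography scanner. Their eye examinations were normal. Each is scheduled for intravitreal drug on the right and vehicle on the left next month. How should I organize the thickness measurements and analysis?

Before anything else, randomly reassign some shrews to receive vehicle in both eyes and no drug at all. Doses of nitroprusside that damage a ground squirrel's retina can also harm its vehicle-injected eye. If shrews behave similarly, a highly sensitive animal could have two equally thin retinas and look resistant in a right-versus-left analysis. Support for this is modest even in squirrels, so let your own controls settle it for shrews.

Next, scan every eye before dosing, and repeat weekly through day 21. Take thickness from day 14 onward, provided any early distortion has cleared, at several sites aligned to the first scan.

For each eye, the fraction lost is one minus the ratio of later to original thickness. Give each control shrew a single value by averaging its eyes. Then report two differences in mean loss: dosed animals' right eyes minus controls, and their left eyes minus controls. The first measures sensitivity, and the second measures injury on the opposite side.

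Finally, score coded scans for band disruption and lesion extent, and state how many eyes were affected on each side.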